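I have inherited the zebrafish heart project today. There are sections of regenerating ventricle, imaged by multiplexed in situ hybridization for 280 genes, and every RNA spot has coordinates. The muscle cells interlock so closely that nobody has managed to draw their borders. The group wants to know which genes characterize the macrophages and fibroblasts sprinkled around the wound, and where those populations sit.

A cell-sized grid tempts me, but independent component analysis on such sparse counts may just hand back individual genes. It can untangle mixed bins, so I can afford larger ones. The usual 40 µm starting point comes from mouse brain and needs checking in fish heart. I'll normalize and fit about 100 components at widths from 10 to 90 µm, counting genes whose loadings fall three or more standard deviations from their component's mean. Then I'll work safely above the width where one-gene components surge, keeping the wound border visible.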